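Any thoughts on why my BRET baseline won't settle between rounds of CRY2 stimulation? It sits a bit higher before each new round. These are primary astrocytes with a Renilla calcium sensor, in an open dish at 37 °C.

My first suspicion is that the rounds are too close together. CRY2 takes several minutes to switch off, with a half-life of around five to six minutes, so each pulse can build on the last. Try 20 to 30 minutes of darkness between rounds and the shortest pulse that works.

Evaporation is a close second in an open dish at 37 °C. It raises osmolality, and bicarbonate medium also turns alkaline without CO2, both of which can disturb calcium. Use saline with 20 mM HEPES and a lid or humidified chamber. Weighing the dish before and after will tell you whether you're losing more than a few percent of the liquid.

The ratio can also creep as coelenterazine runs down and background becomes a larger share of the counts. Plot both raw channels and subtract background from each before dividing. If the drift appears as they get dim, perfuse fresh substrate or use a longer-lasting one such as EnduRen, loaded at least 90 minutes ahead. Finally, blue light itself can stress astrocytes and raise calcium, which calls for a lower dose and riboflavin-free buffer.

To separate these, run three dishes for the usual duration: one never illuminated, one stimulated once and left to recover, and one with sensor but no CRY2 given every pulse. Drift in the dark points to the medium or substrate. A slow return after one round gives you the interval you need, while a climb without CRY2 that exceeds the dark drift implicates the light. If it only accumulates with repeated CRY2 activation despite long gaps, briefly switch to calcium-free buffer with 0.5 mM EGTA. A drop suggests sustained calcium entry.

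For a small residual drift, normalise each response to the minute before it and show the uncorrected trace too. If responses also shrink, use one round per dish.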